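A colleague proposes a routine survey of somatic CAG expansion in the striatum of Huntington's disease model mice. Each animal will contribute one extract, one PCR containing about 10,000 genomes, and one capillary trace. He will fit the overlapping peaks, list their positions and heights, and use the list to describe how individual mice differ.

The plan risks attributing differences between reactions to the mice. Even at this input, R6/1 striatal peaks change somewhat in height and position on reamplification, while remaining regularly spaced.

He should first process six to eight independent PCRs from one extract identically. Unless peaks recur with scatter well below the differences he intends to describe, he should report pooled measures only, or try at least three to five PCRs per mouse. That might not steady every peak, so each needs its standard deviations and detection count. I recommend holding the survey until the check is done.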